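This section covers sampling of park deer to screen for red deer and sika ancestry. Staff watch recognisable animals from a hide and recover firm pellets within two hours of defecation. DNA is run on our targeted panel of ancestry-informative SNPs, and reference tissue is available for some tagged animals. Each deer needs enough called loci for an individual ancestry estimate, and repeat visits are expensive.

Wash each pellet in lysis buffer at collection and keep only the wash. Deer cells coat the outside, but freezing pellets for later shaving can forfeit well over half the panel, however fresh they were.

1. Run a pilot on pellets from the same tagged deer, and fix one shaking time and force for all staff. The evidence for washing is narrow, so its performance in deer needs confirming.
2. Dispense 800 µL of PowerFecal Pro CD1 into tubes wide enough for a pellet to move. This is the kit's starting volume, so the wash can be used directly.
3. Add one pellet promptly, cap and shake to rinse every side. **Do not skip the shaking**, because immersion alone gains little. Keep the pellet intact to limit the release of plant matter and inhibitors.
4. Remove the pellet. The cells you need are now in the liquid.
5. Keep the wash cold, freeze it at −20°C as soon as possible and transport it frozen. Extract within a month, since longer or warmer storage is unverified.
6. Transfer the liquid into the kit's first step. Heat for one hour at 65°C and vortex at maximum speed for seven minutes to complete lysis. Finish the kit procedure, elute in 100 µL and reduce to 50 µL to concentrate the template.
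7. Calculate missingness as uncalled loci divided by panel loci. Total yield misleads because it includes forage and microbial DNA. Report the mean, the worst samples and the proportion passing, since each failure loses a deer.
8. Compare calls with replicate pellets or tissue, because a called genotype may be wrong.

Where washing is impractical, swab the fresh surface and expect occasional severe failures. Alternatively, store the pellet in ethanol, remove it, centrifuge the liquid and extract the sediment. Validate separately before using soft, old or desiccated faeces.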